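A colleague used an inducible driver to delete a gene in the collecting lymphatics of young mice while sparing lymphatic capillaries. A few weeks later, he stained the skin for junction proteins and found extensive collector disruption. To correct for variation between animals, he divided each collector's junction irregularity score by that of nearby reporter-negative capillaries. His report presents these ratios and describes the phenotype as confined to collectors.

The denominator may be part of the phenotype. Capillaries rely on their collectors, and severe collector disruption can disorganize untargeted buttons in as little as two weeks with no further insult. Dividing by the capillary score could shrink the apparent collector defect while concealing the capillary one.

He should drop the ratio and compare each segment with its counterpart in littermate controls given the same induction treatment. Valves, blind ends and network position should guide identification, because LYVE1 can appear on mutant collectors.

For collectors, he should calculate the fractions of linear, thick or reticular, jagged, and discontinuous junctions in each mouse. Capillaries are normally discontinuous and need their own measures, such as button length, spacing and orientation. He can call the junction phenotype confined only if those measures support it.

If the spared capillaries have changed, he should report that, and remember that deleting the gene in all lymphatics would not prove a capillary function. The supporting evidence is mainly from juvenile ear images, so other tissues and milder defects need their own assessment.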